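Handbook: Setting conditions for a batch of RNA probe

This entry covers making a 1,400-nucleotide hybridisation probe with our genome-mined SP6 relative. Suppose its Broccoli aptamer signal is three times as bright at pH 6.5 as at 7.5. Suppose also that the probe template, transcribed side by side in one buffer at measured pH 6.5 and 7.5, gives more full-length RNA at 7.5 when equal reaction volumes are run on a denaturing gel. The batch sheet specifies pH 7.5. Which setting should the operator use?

1. Check what the setting rests on. Some mined phage polymerases give roughly two to six times more aptamer fluorescence at pH 6.5, so a screen confined to 7.5 can understate their signal. Here both values are covered.

2. Give the gel priority. The aptamer is only a stand-in, whereas the gel measures the full-length probe itself under matched conditions. It favours 7.5, and a brighter reporter at 6.5 cannot overrule that.

3. Follow the batch sheet. The comparison needed before production is already in hand, so make the probe at pH 7.5.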